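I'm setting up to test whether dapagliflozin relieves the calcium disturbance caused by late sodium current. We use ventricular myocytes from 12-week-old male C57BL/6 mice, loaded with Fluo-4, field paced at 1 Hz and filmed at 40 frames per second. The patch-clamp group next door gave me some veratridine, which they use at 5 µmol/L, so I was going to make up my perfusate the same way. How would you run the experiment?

Make it 20 nmol/L instead, and expect extra transients between stimuli within minutes. Your neighbors control voltage and internal sodium. In your cells, a few modified channels probably add enough sodium per beat to drive calcium loading, so 5 µmol/L would likely cause overload beyond rescue.

Support for this dose is thin, so count unpaced peaks in a few cells first. Go down if they start to hypercontract, or up slightly if none appear. Then run baseline, veratridine, added dapagliflozin and veratridine alone, each for over two minutes, comparing counts in the last 50 seconds.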